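A fatty alcohol tracer is meant to show how much ether lipid cells make. In cells with faulty peroxisomal fat breakdown, palmitate restores labelling of one lipid class while leaving a second unchanged. Report only their sum, and a nearly complete recovery in the first class shrinks to something less impressive.

Behavioural researchers can lose an effect altogether. Lamps adjusted so that walking bees divide their time evenly between green and ultraviolet still draw most bees to green first, probably balanced by longer stays in ultraviolet. Both measurements bundle together things that behave differently.

Consider this request to our electrophysiology facility.

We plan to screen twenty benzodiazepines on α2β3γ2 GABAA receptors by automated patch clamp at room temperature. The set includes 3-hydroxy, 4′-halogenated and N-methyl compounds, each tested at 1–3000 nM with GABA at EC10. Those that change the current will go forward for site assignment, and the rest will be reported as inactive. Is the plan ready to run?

We would query the decision to drop compounds on one combined signal. Potentiation at the classical benzodiazepine site could be understated, as the recovering lipid is. Worse, inhibition elsewhere could offset it, as lingering seems to offset first choice in bees. A doubly active compound would then be excluded from the very follow-up that could expose it.

This is the probable explanation for some flat curves from 4′-halogenated compounds at α1β2γ2. The evidence is slender, so for your subtype it is a possibility to test. Please book full curves with and without 3 µM flumazenil for every flat or inhibitory compound. Pre-apply both drugs, include diazepam wells to confirm the block, and reserve time-matched wells for rundown correction. Normalise the blocked curves to GABA plus flumazenil. After at least four independent runs, report unmasked inhibition wherever a flat curve becomes a concentration-dependent decline whose plateau's confidence interval lies below 1.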